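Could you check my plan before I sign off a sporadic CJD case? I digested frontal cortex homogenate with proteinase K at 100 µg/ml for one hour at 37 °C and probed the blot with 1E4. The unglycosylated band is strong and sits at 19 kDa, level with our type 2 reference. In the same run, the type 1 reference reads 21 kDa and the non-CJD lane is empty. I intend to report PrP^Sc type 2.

The usual approach is to read 19 kDa as type 2, and its weakness is that 1E4 can show the same band from type 1 or protease-sensitive abnormal PrP after only 5–10 µg/ml proteinase K. Typing therefore needs a band that survives above 25 µg/ml.

You used 100 µg/ml, and all three controls behaved correctly, so underdigestion does not explain your result. Go ahead and report type 2. Record the antibody, digestion conditions and control readings alongside the band size, as you would for any case.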